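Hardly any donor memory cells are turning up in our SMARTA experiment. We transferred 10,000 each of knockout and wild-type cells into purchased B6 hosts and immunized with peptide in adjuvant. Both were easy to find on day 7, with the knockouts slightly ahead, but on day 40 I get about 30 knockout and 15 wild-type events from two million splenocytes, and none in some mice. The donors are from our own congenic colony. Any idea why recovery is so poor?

My best bet is slow rejection, since both genotypes vanish after a good day 7. A home congenic colony can carry minor histocompatibility differences from purchased B6. Check sexes first, because female hosts reject male cells.

Peptide in adjuvant also makes poor CD4 memory, so you may simply be seeing steep contraction.

To separate these, transfer the same mix into sex-matched purchased hosts and transgene-negative colony mice, then count on days 7, 21 and 40. Persistence only in colony hosts means rejection, so use colony-by-vendor F1 hosts with distinguishable markers, or backcross. If both fade, prime with LCMV Armstrong (2 × 10^5 PFU intraperitoneally).

Either way, two million cells is only about 2% of a spleen. Enrich whole spleen and nodes on the congenic marker before trusting that twofold difference.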